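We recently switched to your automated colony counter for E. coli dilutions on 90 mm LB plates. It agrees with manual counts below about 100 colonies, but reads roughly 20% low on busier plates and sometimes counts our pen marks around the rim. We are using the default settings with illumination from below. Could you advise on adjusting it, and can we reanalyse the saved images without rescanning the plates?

The undercount most likely comes from touching colonies being merged, while backlighting makes ink resemble colonies. Saved original images can usually be reanalysed, though this depends on your software version, and lighting changes require rescanning.

1. Shrink the counting area to exclude the writing, correcting for the excluded area or adding rim colonies manually.
2. Enable or strengthen colony splitting, stopping before single colonies are divided.
3. If small colonies are missed in the overlay, lower the minimum size.
4. Check about ten plates spanning 30 to 300 colonies against manual counts, aiming for agreement within 5 to 10%, then apply those settings throughout.

For future plates, label the side of the base and try dark-field or top lighting if available. If merging persists, scan earlier or count the next dilution.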